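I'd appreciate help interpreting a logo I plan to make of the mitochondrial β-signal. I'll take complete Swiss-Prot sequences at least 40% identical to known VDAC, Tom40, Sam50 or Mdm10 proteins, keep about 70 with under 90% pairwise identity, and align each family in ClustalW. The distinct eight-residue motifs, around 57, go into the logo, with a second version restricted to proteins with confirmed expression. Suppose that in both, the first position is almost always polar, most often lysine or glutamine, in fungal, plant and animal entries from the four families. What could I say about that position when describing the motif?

The logos point to a conserved preference for a polar residue at the first position. A cluster of close relatives could create such a preference, since a 90% identity cutoff still leaves related sequences. But that would require one family or lineage to be supplying the pattern, and yours appears across four families and in fungi, plants and animals. Uneven sampling might alter the exact letter heights, but it cannot explain that breadth. The expression-confirmed version also shows that the pattern does not depend on doubtful gene predictions.

You can describe the first position of the β-signal as a broadly conserved polar residue, most often lysine or glutamine in your set.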